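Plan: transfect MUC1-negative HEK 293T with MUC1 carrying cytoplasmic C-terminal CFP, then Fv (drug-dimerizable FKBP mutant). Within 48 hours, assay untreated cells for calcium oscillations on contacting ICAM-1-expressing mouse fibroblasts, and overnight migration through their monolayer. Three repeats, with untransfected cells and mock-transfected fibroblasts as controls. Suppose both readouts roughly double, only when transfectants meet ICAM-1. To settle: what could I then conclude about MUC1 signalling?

My first question is what the transfectants carry besides MUC1. Their receptor has both CFP and Fv on its tail, which might obstruct signalling partners or cluster it without drug. Severe obstruction would remove the response, yet both readouts double. Fv is designed to remain essentially monomeric until its bivalent ligand is added, and CFP self-associates only weakly. If clustering were switching the receptor on by itself, I would expect increased activity against mock fibroblasts too, and there is none. The tags could alter the size of the response, but they are unlikely to create its dependence on ICAM-1.

Next I wonder whether untransfected cells are a fair baseline, since they lack both transfection stress and CFP fluorescence. Those differences accompany the transfectants onto both kinds of fibroblast, so they should largely cancel. Steady CFP fluorescence might offset a calcium dye signal, but it would not generate ligand-dependent oscillations. For cancellation to fail, transfection itself would have to confer ICAM-1 recognition, which is improbable in cells lacking the leukocyte integrins that usually bind it.

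I also consider whether the ICAM-1 fibroblasts simply form a leakier monolayer. A leak large enough to double migration should help untransfected cells as well, and it doesn't. Nor would it explain a calcium response on contact, which also makes differences in overnight growth a poor explanation for the overall pattern.

I would conclude that MUC1-CFP-Fv is functional in 293T cells, conferring ICAM-1-dependent calcium signalling and increased migration without any dimerizing drug. That supports MUC1 acting as a signalling receptor for ICAM-1 and provides a sound baseline for adding the drug later. It leaves open whether the response matches untagged MUC1 in size, whether dimerization is required, and whether the calcium signal causes the migration.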